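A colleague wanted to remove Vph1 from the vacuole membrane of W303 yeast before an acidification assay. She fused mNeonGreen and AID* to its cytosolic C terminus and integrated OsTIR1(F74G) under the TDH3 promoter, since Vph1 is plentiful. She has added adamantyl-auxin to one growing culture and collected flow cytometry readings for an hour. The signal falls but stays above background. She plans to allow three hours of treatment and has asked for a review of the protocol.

The change that matters most is the receptor's promoter. Choosing TDH3 assumes that receptor is limiting, but the moderate ADH1 promoter already supplies enough. TDH3 brings no gain, and it can both degrade more target before treatment and leave more afterwards. Surplus receptor may occupy target and ubiquitin ligase separately instead of joining them, although this is unproven. The penalty varies between targets, so she should measure it as follows.

1. Integrate OsTIR1(F74G) under ADH1 in the tagged strain, keeping the TDH3 version for comparison.
2. Keep AID*, or use mIAA7 if the untreated level is critical. Expect these tags to shift that level by roughly 20% and 10%, respectively.
3. Treat growing cells with 0.5 µM adamantyl-auxin and sample at 0, 15, 30, 60, 90 and 120 minutes to obtain the signal F(t).
4. Measure untagged cells for the background B, and tagged cells without receptor for N. Basal loss is 1 − (F(0) − B)/(N − B), and the fraction remaining is (F(t) − B)/(F(0) − B). Her single culture cannot reveal what was lost before treatment.
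5. With ADH1, expect Vph1 to fall by about 90% in 30 minutes and over 95% in 60. A plateau above 10% calls for troubleshooting.
6. If depletion disappoints, compare the weak RNR1 promoter with ADH1 before adding receptor or localisation signals. Keep whichever leaves least Vph1 at assay time with acceptable basal loss.
7. If basal loss remains too high, express the receptor through GEM-GAL with 800 nM estradiol. Pre-induce briefly, because adding estradiol together with auxin costs about an hour, while overnight induction causes more basal loss than ADH1.

She will probably find an hour sufficient, which also gives the cells less time to develop secondary defects.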